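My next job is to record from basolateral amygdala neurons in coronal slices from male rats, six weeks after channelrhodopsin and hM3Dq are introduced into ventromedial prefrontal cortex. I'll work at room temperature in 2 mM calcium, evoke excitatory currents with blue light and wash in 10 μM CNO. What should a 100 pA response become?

These slices will hold only the far ends of the cortical axons, and this receptor earned the label "excitatory" at the other end of the cell. Such labels needn't travel, because firing and transmitter release depend on different machinery. If I assume growth, I might discard a real decrease as a dying recording.

Reasoning alone won't give me the direction. What is known here is that terminal hM3Dq can suppress transmission by about a third, so I'll pencil in 65 pA. The cause is unknown, the evidence is slight and results vary between labs, so I need my own measurement.

I'll collect five stable baseline minutes and compare them with the last five in CNO, testing for change in either direction. With pulses paired 50 ms apart, a smaller first current and a higher second-to-first ratio would suggest reduced release. Channelrhodopsin-only slices should show neither change. I won't call this activation unless the current rises.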